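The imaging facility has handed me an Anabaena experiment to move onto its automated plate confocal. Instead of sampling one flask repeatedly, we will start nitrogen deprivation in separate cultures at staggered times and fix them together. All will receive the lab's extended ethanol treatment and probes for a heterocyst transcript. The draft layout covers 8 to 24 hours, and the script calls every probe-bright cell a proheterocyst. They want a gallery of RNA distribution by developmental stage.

I should add cultures started 48 hours before fixation and remove probe brightness from the staging rule. Staggered starts and automated imaging do not change how probes enter a heterocyst. I can expect good labeling up to roughly 20 hours and possibly none at 24, yet mature cells can become visible again at two days. The draft would end inside that gap, and simply extending it would let the script file any recovered mature cells as youngsters.

I will set the starts at 48, 40, 32, 24, 20 and 8 hours before fixation, and image every well even when a younger culture is blank. The classifier will find differentiating cells by their faded pigment, then use envelope thickness in transmitted light to pick out mature ones. I will verify some calls by eye. Only afterward will it score signal against stage-matched unprobed cells and export the proportion positive.

Each age also gets a ribosomal RNA well, because the idea that envelopes loosen with age has not been directly measured. Our growth conditions may move the gap, and the gallery should say that labeled mature cells might be only the older ones.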